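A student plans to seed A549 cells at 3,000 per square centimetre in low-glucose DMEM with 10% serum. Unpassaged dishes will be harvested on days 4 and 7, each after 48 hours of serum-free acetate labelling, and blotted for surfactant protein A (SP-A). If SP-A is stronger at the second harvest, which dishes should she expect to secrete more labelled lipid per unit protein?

She is predicting an activity from a marker, which fails when the marker persists while another requirement gives way. A designed protein, for example, can stay folded when heated and still bind poorly. In A549 monolayers, such a split comes with age: by day 25, SP-A rebounds in arrested, lipid-laden cultures, although secretion is poor, phosphatidylglycerol synthesis has nearly ended and many cells are dying.

Her last harvest, however, is on day 7. At this density and in this medium, that is about when SP-A and secretion peak together, so the straightforward prediction holds. She should expect more secretion from the later dishes. She can proceed as planned, adding 0.5 µCi/mL carbon-14 acetate on days 2 and 5 respectively, and dividing total lipid counts in the medium by cell protein.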